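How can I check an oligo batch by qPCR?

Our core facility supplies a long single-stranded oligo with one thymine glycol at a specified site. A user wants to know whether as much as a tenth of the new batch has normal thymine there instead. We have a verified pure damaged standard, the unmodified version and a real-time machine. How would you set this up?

Make your primer overlap the thymine glycol and stop one base beyond it, with a penultimate A facing the lesion. Amplify with non-proofreading Taq. Damaged strands should lag by five or six cycles, whereas proofreading leaves roughly one. An ordinary primer set further back permits read-through approaching the contamination you want to detect. Evidence across sequences is thin, so screen endings from one base before to two beyond the lesion on your standards. Then normalize to a lesion-free amplicon and read the batch against known mixtures bracketing 10% unmodified oligo.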